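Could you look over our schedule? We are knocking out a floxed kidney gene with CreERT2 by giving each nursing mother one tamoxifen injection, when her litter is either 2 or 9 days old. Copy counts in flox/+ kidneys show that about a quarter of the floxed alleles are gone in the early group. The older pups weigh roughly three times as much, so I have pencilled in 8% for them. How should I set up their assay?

Measured deletion after tamoxifen delivery through milk can fall much faster with age than growth predicts. Design for 1% or less at day 9, and pilot your own locus on both days, using several litters. The evidence for this decline is narrow and its cause is unknown.

In duplex droplet digital PCR, divide copies inside the floxed region by copies outside it to get R. With R0 from wild-type DNA, percent deletion in flox/+ pups is 200 × (1 − R/R0). A 1% deletion moves R by just 0.005, which ordinary scatter will hide, so establish your detection limit with undeleted controls.

Excised DNA can also survive as circles that the inside amplicon scores as intact. At both ages, therefore, confirm with an assay for the recombined chromosomal junction, calibrated on known mixtures of deleted and undeleted DNA. Load about 100 ng per 25 µL and merge wells until you have at least 100 positives, giving about 10% counting error. Include day 2 and uninduced kidneys in every run.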